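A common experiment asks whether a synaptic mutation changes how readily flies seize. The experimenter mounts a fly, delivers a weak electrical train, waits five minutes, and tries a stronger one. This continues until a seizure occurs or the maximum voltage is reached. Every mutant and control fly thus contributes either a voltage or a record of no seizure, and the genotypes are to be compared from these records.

Run separate flies from a start above the typical threshold, and compare fractions seizing under both schedules. To see why, suppose each fly has a fixed threshold T. Any ladder ending at M then yields the fraction P(T ≤ M), wherever it begins. A shortfall with the low start, beyond sampling error and with mounting time matched, implicates the earlier trains. Limited evidence suggests that these can protect flies despite the rests, and unequally across genotypes. Therefore, "no seizure" cannot be read as T > M until that genotype's fractions agree.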